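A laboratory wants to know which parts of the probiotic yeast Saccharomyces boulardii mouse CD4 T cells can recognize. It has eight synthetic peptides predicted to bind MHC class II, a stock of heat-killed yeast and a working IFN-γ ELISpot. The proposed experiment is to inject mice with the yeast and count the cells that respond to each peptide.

Whole yeast offers so many epitopes that responders to any one may be undetectably rare. Reverse the design. Immunize separate groups with each peptide in adjuvant, expanding those rare cells. On day 12, recall their CD4 cells, alongside irradiated naive splenocytes, with peptide, whole killed yeast or no antigen. Subtract no-antigen counts, and require both responses to exceed those of adjuvant-only mice. Peptide recall shows immunogenicity, while yeast recall tests natural processing. The evidence comes from one bacterial species, so titrate the yeast and confirm by tetramer staining after feeding it.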